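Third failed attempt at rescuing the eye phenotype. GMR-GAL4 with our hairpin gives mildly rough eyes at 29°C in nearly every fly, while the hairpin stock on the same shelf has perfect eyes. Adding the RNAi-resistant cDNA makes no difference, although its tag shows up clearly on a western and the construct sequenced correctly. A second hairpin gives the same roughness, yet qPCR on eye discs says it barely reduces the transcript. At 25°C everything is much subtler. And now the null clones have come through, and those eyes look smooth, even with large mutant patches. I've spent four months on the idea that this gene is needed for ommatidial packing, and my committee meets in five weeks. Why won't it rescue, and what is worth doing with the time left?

It most likely won't rescue because the roughness comes from GMR-GAL4 itself, which commonly disrupts eyes at 29°C and much less at 25°C. Your hairpin stock has no driver, so it doesn't control for this. Equal roughness from an ineffective hairpin and smooth null clones both fit, and an off-target effect shared by two hairpins is much less likely. I'm sorry, but the gene probably isn't needed for packing, and I'd stop the rescues.

This week, cross GMR-GAL4 to the hairpin's background strain and to an unrelated hairpin, alongside your knockdown at 29°C. Score them blind, comparing the same sex with one driver copy. You'll know in about ten days. If the controls are equally rough, that settles it. If they're smooth, suspect the hairpins or their insertion site, particularly if both are VDRC KK lines.

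Meanwhile, give the hypothesis one direct test, since smooth adult eyes can hide lattice errors. Stain null mosaic retinas for E-cadherin or Dlg at about 42 hours after puparium formation at 25°C, and compare cell numbers and arrangement with neighbouring wild-type tissue in roughly ten retinas.

Keep the last two weeks for writing. A pupal defect gives you a phenotype to pursue. A normal lattice gives your committee a firm answer, which you can present with one or two new directions. Tell your supervisor now so you can choose those together.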